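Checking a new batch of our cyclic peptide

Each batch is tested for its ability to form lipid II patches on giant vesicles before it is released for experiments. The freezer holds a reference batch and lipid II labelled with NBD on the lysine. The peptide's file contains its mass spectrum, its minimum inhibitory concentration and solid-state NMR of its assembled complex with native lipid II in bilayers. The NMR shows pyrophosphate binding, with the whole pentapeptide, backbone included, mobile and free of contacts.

1. Use the lysine-labelled lipid II from the freezer. A dye there can mask clustering when a ligand engages the stem, and neither a micelle model nor a mobile side chain alone would exclude that. Our data come from bilayers and show that the entire stem is uninvolved, so making a tail-labelled probe is unnecessary.

2. Mix DOPC with about 0.4 mol% probe, shielding it from light. This gives a visible rim while keeping lipid II dilute enough for local enrichment to stand out.

3. Electroform the vesicles in 300 mM sucrose. Use one preparation for the whole check, so that differences between vesicle preparations are not blamed on the peptide.

4. Coat the slides with BSA. This keeps vesicles from spreading and bursting on the glass.

5. Prepare the new batch, the reference batch and a peptide-free blank in 300 mM glucose. Use matching peptide concentrations spanning the minimum inhibitory concentration, because a single high dose can conceal a weak batch.

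6. Add the vesicles and give every sample the same incubation time. The matched sugar concentrations limit osmotic stress, and the denser sucrose makes the vesicles settle for imaging.

7. Excite at 488 nm and keep the confocal settings constant. Look at the blank first, since patches count as a peptide effect only if untreated vesicles lack them.

8. Release the batch if it produces patches over the same concentration range as the reference. If only the new batch fails, check its concentration and purity. If both fail, check the vesicles and the condition of the probe, which the samples share.

9. Record the outcome as lipid II clustering in DOPC. Patches alone establish neither peptide oligomerisation nor how bacteria die. Work on those questions needs assembly measurements with native lipid II and repeats in anionic membranes, with and without 1 mM calcium.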